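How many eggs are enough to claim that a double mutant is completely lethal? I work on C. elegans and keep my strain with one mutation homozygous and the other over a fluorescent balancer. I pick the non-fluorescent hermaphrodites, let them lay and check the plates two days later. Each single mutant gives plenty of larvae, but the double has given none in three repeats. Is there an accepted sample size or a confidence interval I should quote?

With no hatching among n independent eggs, the 95% upper limit is about 3/n, although eggs from one mother are not fully independent. However, that limit describes only animals obtained from your stock. The balancer their parents carried can affect apparent viability, and no sample size will expose that.

For example, mus-81; him-6 and slx-1; him-6 appear wholly inviable when him-6 is kept over nT1. Balance the chromosome I mutation over hT2 instead, as you should for those strains, and something approaching a fifth of the eggs survive. The reason is unknown, and the evidence is too narrow to condemn nT1 generally or clear hT2.

So spend your effort on a second derivation. Use a different balancer, preferably over the other locus, or genotype offspring of unbalanced heterozygotes. Count hatching from first-generation homozygotes and compare it with the product of the single-mutant viabilities. Try propagating any survivors, genotype them and repeat with another allele. If the routes disagree, publish both and favor the one these checks support.

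Some zeros are real. Until yours is confirmed, name the stock and balancer, and say the balancer may contribute.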